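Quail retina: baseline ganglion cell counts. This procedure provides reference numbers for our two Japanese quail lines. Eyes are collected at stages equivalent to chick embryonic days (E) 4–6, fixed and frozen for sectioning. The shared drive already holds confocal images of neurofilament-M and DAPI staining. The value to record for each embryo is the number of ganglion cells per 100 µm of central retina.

1. Match embryos by morphological stage and cut 10 µm sections at a fixed distance from the optic nerve head, because differentiation spreads outward.
2. Stain fresh sections for Islet1, Prox1 and DAPI. The existing images probably overcount, since in chick, precursors of every retinal neuron class briefly express neurofilament-M and RA4. Shape and vitreal position do not help, because amacrine and horizontal precursors also migrate inward.
3. Count Islet1-positive, Prox1-negative nuclei at all depths in thin confocal planes. Prox1 removes horizontal cells.
4. At the equivalent of chick E6, exclude cells containing choline acetyltransferase or cross-check with Brn3a, because the first cholinergic amacrine cells pass step 3.
5. Confirm in both lines that counted cells lack AP2α. Overlap indicates contamination by other amacrine or horizontal cells.
6. Compare with Brn3a at each stage before adopting a baseline. These rules rest on mostly qualitative chick staining, and quail timing may differ.
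7. Record counts as estimates. Do not extend them to older embryos, where Islet1 labels more classes.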